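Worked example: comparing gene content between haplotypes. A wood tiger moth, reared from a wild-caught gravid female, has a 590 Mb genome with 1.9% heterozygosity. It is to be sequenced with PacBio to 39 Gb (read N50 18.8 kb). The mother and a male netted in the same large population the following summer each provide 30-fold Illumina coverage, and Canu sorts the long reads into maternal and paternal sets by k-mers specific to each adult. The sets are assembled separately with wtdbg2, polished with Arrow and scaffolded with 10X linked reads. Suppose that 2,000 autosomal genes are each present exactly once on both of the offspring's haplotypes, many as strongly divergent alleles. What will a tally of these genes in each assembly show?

Trio binning was developed on pedigreed material, such as cattle crosses and human families, where both sequenced adults are the true parents. It relies on each offspring haplotype being contained in one adult's genome. Your mother meets that condition, but the male does not. She mated before capture, and adults of this moth are short-lived, so a male netted the next summer from a large population is effectively unrelated.

Consider what that does to read assignment. A maternal read contains many mother-specific k-mers and, errors aside, no male-specific ones, so it is sorted correctly. A paternal read comes from an unsampled father and is no more closely related to the netted male than to the mother. It shares some variants with each and goes to whichever matches better locally. Roughly half the paternal reads will therefore enter the maternal set. These mistakes will run in blocks, because overlapping reads carry the same variants. High heterozygosity supplies plenty of markers, so few reads will be unassigned and the sorting may look successful.

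Could the assembler hide the mixing? You have about 66-fold coverage, or 33-fold per haplotype, which is enough to assemble misplaced paternal blocks. wtdbg2 will collapse similar alleles, but strongly divergent ones will often form separate contigs. Polishing and scaffolding will not restore genes whose reads went to the other set.

The tally will therefore be lopsided. The maternal assembly should contain nearly all 2,000 genes, with many falsely duplicated, plausibly hundreds and at most roughly 1,000, depending on collapse. The paternal assembly will contain very roughly 1,000 intact genes, with the rest missing or fragmented. None of this reflects real gene gain or loss. A read split near 75:25 would confirm the problem. Use a family with a known father, or rebin using the mother alone, treating reads rich in reliable offspring k-mers absent from her as paternal.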